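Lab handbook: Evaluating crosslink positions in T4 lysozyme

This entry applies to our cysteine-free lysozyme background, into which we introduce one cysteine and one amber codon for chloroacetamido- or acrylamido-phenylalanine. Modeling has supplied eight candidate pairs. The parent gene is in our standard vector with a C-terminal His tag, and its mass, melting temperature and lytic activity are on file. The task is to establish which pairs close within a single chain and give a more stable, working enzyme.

1. **Insert a TAA stop before the tag.** This step matters most. Nickel capture conveniently excludes amber-truncated chains, but tagged, nickel-purified proteins carrying these residues can form dimers and oligomers that disguise a good pair. Cleaving the tag afterward may be too late. Retest any pair previously rejected for oligomers.

2. **Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0.** Low salt permits binding to the column, and mild acidity should restrain the thiol.

3. **Apply the cleared lysate to SP Sepharose Fast Flow.** Lysozyme is basic, so a cation exchanger is appropriate.

4. **Run a linear gradient to 500 mM NaCl in that buffer over 60 minutes at 1 mL/min.** These starting conditions are borrowed from myoglobin. Inspect fractions on a gel, because truncated chains may also bind.

5. **Concentrate the pool with a 10 kDa filter and hold it overnight near pH 8.5.** More cysteine is then present as reactive thiolate, which helps open staples close. Scoring earlier can undervalue a pair.

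6. **Transfer into 50 mM potassium phosphate, pH 7.0, and run SDS-PAGE beside the parent.** Long-range staples migrate faster. Quantify the fast, parent-like and dimer bands. Some dimer can persist without a tag, and Superdex 75 will remove it.

7. **Verify closure by mass.** Chloroacetamide stapling loses 36 Da. Acrylamide stapling leaves the mass unchanged, so add iodoacetamide, which adds 57 Da to unreacted cysteine. If acrylamide closure is incomplete, try chloroacetamide before moving the pair.

8. **Measure melting temperature and lytic activity.** Closure guarantees neither stability nor function.

Step 1 is a default resting on qualitative evidence from myoglobin, and it is unknown whether the tag, resin or buffer is responsible. If a variant is difficult to purify untagged, prepare it both ways and compare the lanes.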